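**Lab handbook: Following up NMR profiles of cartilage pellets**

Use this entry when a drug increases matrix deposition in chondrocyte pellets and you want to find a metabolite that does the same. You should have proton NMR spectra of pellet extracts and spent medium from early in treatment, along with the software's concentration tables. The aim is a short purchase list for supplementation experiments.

1. Profile an inactive relative that reaches the drug's target alongside drug and vehicle, because it exposes responses unrelated to matrix deposition.
2. Prioritize changes unique to the active drug, since size alone says little about relevance.
3. Retain decreases, because an active metabolite may drain from pellets through export.
4. Integrate each candidate's resonances in the original medium spectra, since automated tables can omit weak signals. Promote any that rise.
5. Keep candidates you cannot detect there, because dilution may conceal them.
6. Add the leaders to fresh pellets, since spectra cannot establish activity.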